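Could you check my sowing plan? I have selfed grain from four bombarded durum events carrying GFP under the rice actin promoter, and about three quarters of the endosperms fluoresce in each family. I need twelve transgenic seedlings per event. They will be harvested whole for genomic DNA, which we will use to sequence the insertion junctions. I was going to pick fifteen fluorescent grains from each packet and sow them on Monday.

The embryo and endosperm of a grain normally inherit the same inserts, so a fluorescent endosperm is a good guide to a seedling that carries the transgene. Trouble arises when the seedling must also express it, because some bombarded events give dark seedlings from bright grains. Your plants are going into DNA extractions, and a silent insert supplies junction DNA just as well as an active one. Your plan is sound.

1. Pick fifteen clearly fluorescent grains per event, using untransformed durum to judge background.
2. Sow them in trays labelled by event. Fifteen gives twelve on average at 80% germination, so add more if your seed is near or below that level.
3. Harvest twelve healthy seedlings per event. There is no need to score their fluorescence.
4. Extract the DNA and run your usual transgene PCR before preparing libraries.

Keep the events separate throughout, since each has its own insertion sites. Bombardment often leaves several copies or fragments at one locus, so be prepared to find more than two junctions.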